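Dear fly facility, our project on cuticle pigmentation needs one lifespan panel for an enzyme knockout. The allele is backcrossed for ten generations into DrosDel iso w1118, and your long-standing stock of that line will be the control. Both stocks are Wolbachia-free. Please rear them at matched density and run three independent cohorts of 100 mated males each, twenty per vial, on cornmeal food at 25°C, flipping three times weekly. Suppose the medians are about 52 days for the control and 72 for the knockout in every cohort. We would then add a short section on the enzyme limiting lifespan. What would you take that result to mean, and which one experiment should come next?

A rise from 52 to 72 days is nearly 40%, and seeing it in three cohorts makes chance a poor explanation. But a difference has two sides: the knockout may live unusually long, or the control may die early. For well-kept males at 25°C, 72 days is a plausible healthy lifespan, while 52 is somewhat low. Food and handling shift these figures, so this is a clue rather than proof.

Your design deals with several usual suspects. Ten backcrosses remove most background differences, although DNA near the allele remains and stocks can drift. Matched density controls larval crowding, and using mated males with the same food and flipping schedule evens out husbandry. Wolbachia is absent from both.

What has not been matched is the rest of each stock's infection history. A long-standing stock can carry a persistent infection while looking normal. Nora virus, for example, spreads through faeces and can shorten life in susceptible backgrounds, which is a real concern for this isogenic line. Backcrossing could have shared an infection, but does not guarantee equal loads in stocks kept separately afterwards. Every cohort would inherit its own stock's microbes, so repetition would faithfully reproduce the artefact.

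A rescue construct or second allele might seem the natural next step, but each introduces another stock with its own history. Bleaching eggs addresses the problem directly, because it removes surface-carried virus and bacteria without changing genotype. If the control then catches up, the enzyme was not limiting normal lifespan.

I would read the result as a real stock difference, with a substantial but unproven risk that infection shortens the control's life. Next, repeat the lifespan comparison after bleaching eggs from both stocks and restoring the same defined gut bacteria, confirming by RT-qPCR that both are free of Nora virus. Hold the lifespan section unless the gap survives.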